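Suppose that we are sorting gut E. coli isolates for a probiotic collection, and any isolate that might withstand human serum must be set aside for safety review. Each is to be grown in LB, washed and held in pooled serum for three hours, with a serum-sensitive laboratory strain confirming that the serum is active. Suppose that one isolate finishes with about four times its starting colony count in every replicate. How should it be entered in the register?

1. Note the direction of the result, because only killing after LB leaves the question open. E. coli Nissle 1917 dies in serum after LB but multiplies there after M9 glucose, so a killed isolate needs retesting after 24 hours in M9 with 0.5% glucose and 1 mM thiamine.
2. Accept this LB result as it stands. The isolate survived, and survival after either medium earns a flag that no second culture could remove.
3. Enter the fourfold rise, mark the isolate as potentially serum resistant and send it for review.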